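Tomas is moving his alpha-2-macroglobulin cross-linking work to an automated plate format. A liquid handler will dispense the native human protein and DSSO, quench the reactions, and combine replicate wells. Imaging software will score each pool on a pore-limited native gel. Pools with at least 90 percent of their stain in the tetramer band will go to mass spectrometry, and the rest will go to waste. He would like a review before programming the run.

The automatic discard rule should go. In ordinary DSSO reactions, native alpha-2-macroglobulin gives a dimer band on these gels yet behaves as a tetramer in size-exclusion chromatography, a discrepancy whose cause is not settled. Tomas should expect the same from plates, so his threshold could eliminate good pools.

He should add solvent-only wells and send flagged pools to a sizing column, with the control at matching concentration. If the control holds together, he should reject only pools with too little recoverable tetramer and digest the clean tetramer fractions from the remainder.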